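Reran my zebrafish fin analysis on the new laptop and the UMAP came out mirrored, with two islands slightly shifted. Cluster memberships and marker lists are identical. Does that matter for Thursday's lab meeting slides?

No, it doesn't matter, and either plot is fine for Thursday. A UMAP's orientation is arbitrary, so a mirror image carries the same information, and small shifts between islands have no biological meaning. Your conclusions rest on the cluster memberships and marker lists, and those are identical.

The new laptop probably has slightly different package versions or numerical libraries. These can flip the sign of an axis or nudge the layout, even with the same random seed.

For the slides, use one version throughout, including any gene expression overlays, so nobody has to reorient halfway through. If the lab already knows the old layout or your slides are made, keep it. To make new panels match, copy the UMAP coordinates from the old object into the new one, matching by cell barcode. If you no longer have that object, multiplying the mirrored axis by minus one is perfectly legitimate, though the two islands will stay slightly shifted.

When you have a moment, save the coordinates as a CSV alongside your package versions. You can then redraw the same layout on any machine when it's time for the paper.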